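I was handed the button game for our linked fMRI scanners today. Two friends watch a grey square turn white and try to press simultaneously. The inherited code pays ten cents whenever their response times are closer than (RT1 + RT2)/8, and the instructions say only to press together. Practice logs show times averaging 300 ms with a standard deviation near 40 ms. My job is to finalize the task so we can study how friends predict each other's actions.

The 300 ms average catches my eye, because that is plain reaction speed. It gives a margin of 75 ms, and with this spread I calculate that independent players would win roughly four rounds in five. Omitting speed from the instructions does nothing to prevent that.

I need a margin that tightens smoothly when people rush. Working in seconds, I will use A = (exp(RT) − 1)/2.5 under 1.6 s and A = RT from there upward, then pay when |RT1 − RT2| < (A1 + A2)/8. I must keep the difference in real time to preserve the penalty. Racers should still win nearly half their rounds, so the shortcut is only weakened.

My instructions will add, "Think about your timing before each round. Responding quickly makes this harder." I will not reveal the curve or its breakpoint. I will allow 5 s of planning, time out at 6 s, and penalize false starts and omissions.

Support is thin and other labs' results are mixed, so I will pilot racers against coordinators, comparing gaps as well as wins. If racers keep up, I will narrow the fast end further.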